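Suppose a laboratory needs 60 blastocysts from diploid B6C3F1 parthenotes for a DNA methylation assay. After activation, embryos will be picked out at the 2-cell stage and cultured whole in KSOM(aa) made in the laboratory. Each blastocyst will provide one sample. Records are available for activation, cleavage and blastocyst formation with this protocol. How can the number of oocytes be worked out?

Each sample comes from an oocyte that passes three successive stages. Let a be the fraction of oocytes that become diploid 2-cell embryos, b the fraction of those that form blastocysts, and r the fraction of blastocysts recovered for assay. Because each fraction is conditional on the previous stage, N oocytes give an expected N × a × b × r samples. Setting this equal to 60 gives N = 60/(a × b × r).

The calculation holds only if b describes the embryos actually being cultured. It would break down if these parthenotes were split at the 2-cell stage, because their separated blastomeres form blastocysts erratically in home-made KSOM(aa). The whole-embryo rate would then grossly overstate yield, and one would start with a commercial single-step human IVF medium and measure complete pairs directly.

Here the embryos stay whole. Intact parthenotes form blastocysts well in KSOM(aa), whatever the unknown reason for the failure of halves, and the records describe this very protocol. Keep the usual medium, take b from those records, and round N upward with the customary allowance for batch variation.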